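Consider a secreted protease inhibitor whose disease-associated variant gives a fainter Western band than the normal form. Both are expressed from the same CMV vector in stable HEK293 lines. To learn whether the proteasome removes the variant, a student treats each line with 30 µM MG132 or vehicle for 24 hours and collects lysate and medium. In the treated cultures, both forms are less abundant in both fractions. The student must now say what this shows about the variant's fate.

A hasty report would say that the variant is not a proteasome substrate. That conclusion assumes constant synthesis, which a constitutive promoter does not guarantee. Prolonged, high-dose MG132 can lower transgene mRNA and reduce protein severalfold in cells and medium alike.

At steady state, cellular protein is approximately P = t × m / (d + s), where m is mRNA abundance and t, d and s are the rate constants for translation, degradation and secretion. When s is much larger than d, eliminating degradation adds little, whereas halving m halves P. Synthesis must therefore be checked first.

1. Pilot 1–10 µM for 2–8 hours against matched vehicle. Select the mildest treatment that accumulates polyubiquitin and preserves viability and transgene mRNA. Improve detection of secreted protein before lengthening exposure.
2. Measure transgene mRNA for every blotted condition. Construct DNA also amplifies, so use DNase and controls without reverse transcriptase. Confirm stable reference genes at equal RNA input. With ΔCt as transgene Ct minus reference Ct, and ΔΔCt as treated ΔCt minus vehicle ΔCt, the fold change is 2^(−ΔΔCt).
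3. Quantify protein in lysate, medium and insoluble pellet to separate loss from redistribution.
4. Compare protein and mRNA fold changes. If both fall, proteasomal degradation is neither established nor excluded, and turnover must be measured by a short chase.
5. Test an unrelated reporter in the same vector. A fall in its mRNA suggests a promoter-level or global effect. Before blaming NF-κB inhibition, examine IκBα and nuclear p65, because NF-κB mRNA does not report activity.
6. Repeat with the more selective epoxomicin. Slower protein loss with both inhibitors in viable cells supports proteasomal degradation.

These steps are precautions, not a validated cure. Evidence for the reversal is limited, its mechanism is unknown, and toxicity may contribute. MG132 even increases CMV-driven expression in some systems, so the direction must be measured in the cells at hand.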